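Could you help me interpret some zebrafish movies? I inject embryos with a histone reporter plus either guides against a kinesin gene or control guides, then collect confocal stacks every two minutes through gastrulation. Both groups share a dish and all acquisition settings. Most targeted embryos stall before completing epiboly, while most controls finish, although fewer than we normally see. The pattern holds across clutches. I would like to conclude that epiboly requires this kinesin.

First find out whether the targeted embryos stall when nobody films them. Losing the kinesin could leave them less able to tolerate light or mounting. A shared dish would then deliver equal stress but unequal harm, in every clutch. Your underperforming controls make this check more pressing.

1. Divide each injection group from each clutch between the confocal and a dark incubator, matching reporter dose, medium and temperature.
2. At one fixed age, score completed epiboly in all four groups under a stereoscope.
3. Subtract the targeted completion rate from the control rate, separately for filmed and unfilmed embryos. Put a confidence interval on each gap and check that clutches agree.

Whatever gap remains in the incubator can be attributed to your targeting. If it vanishes, with an interval tight enough to exclude an effect you would care about, the stall depends on imaging. In that case, mounted but unlit embryos on the stage will help show whether light is responsible.

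For now, write that fewer targeted embryos completed epiboly during imaging, possibly because they tolerate it less well.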